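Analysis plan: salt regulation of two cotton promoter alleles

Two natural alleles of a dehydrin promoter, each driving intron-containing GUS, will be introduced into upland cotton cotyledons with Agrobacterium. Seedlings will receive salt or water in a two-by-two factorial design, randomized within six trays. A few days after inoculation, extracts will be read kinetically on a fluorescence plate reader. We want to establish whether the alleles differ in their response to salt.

All groups will receive EHA105 with 0.01% Tween 20. Maximizing signal would favor LBA4404, which yields roughly four times as much as EHA105 and ten times as much as GV3101. However, both LBA4404 and Silwet L-77 heighten wound-responsive transcription, which could activate the water controls and conceal salt induction. GV3101 would risk leaving those controls unmeasurable.

Because these ratios are only loosely established, a pilot sampled on days three to five will confirm that both untreated alleles exceed background in healthy tissue.

Fluorescence slopes will be converted to 4-MU per minute per milligram of protein. We will subtract promoterless controls matched for strain and treatment, then test the allele-by-salt interaction with tray as a block and seedling as the experimental unit.

Inoculation stress will be reported as 2^(−ΔΔCt), where ΔCt is GhWRKY40 Ct minus GhUBQ7 Ct, and ΔΔCt is the value for inoculated water controls minus that for uninoculated seedlings. EHA105 still causes some stress, so an absent salt response alongside strong marker induction will be considered inconclusive.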